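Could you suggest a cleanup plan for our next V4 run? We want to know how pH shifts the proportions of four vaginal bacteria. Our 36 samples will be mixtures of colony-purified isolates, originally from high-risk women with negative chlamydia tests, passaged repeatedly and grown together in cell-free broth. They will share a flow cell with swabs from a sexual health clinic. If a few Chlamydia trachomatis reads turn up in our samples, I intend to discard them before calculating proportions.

Reads reach a sample's file from its own DNA or as strays from other samples. With swabs taken directly from high-risk women, chlamydial reads can be real despite a negative clinical test, as a small number of confirmed cases show. Your samples, however, are purified isolates in broth. C. trachomatis grows only inside host cells, and colony purification and repeated passage leave the original swab's DNA behind, so the donors' true status is irrelevant. Discard those reads as planned and compare the four species' proportions across pH.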